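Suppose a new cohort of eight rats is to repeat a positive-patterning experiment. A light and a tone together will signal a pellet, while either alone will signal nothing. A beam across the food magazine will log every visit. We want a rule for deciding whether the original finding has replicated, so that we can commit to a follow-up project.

Extract three compound-minus-element contrasts: entries, percent time and latency.

To derive this, start from the beam record. Latency marks the first visit, entries count visits, and time equals entries multiplied by mean visit length. Longer visits can therefore raise time without changing entries, while more numerous, shorter visits can do the opposite. Rats do differ in which measure reveals learning, and in positive patterning even a small cohort's average can discriminate in just one of those two.

Hence, prespecify and report all three contrasts, and require a separate learning test before declaring this cohort worse at learning.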